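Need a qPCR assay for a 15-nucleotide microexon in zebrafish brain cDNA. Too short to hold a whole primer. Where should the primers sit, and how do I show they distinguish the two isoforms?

Put the inclusion primer across the junction, with its 5′ portion in the upstream exon and its last 8 to 10 bases in the microexon. For skipping, span the junction between the flanking exons, with only 4 to 6 bases reaching into the downstream exon. Pair both with one downstream reverse primer, aiming for melting temperatures near 60 °C and products of 80 to 150 bp. Check each 3′ end against the other isoform and any zebrafish paralogue.

To show specificity:

1. Clone or order both isoforms as templates, and handle them away from your cDNA.
2. Run tenfold dilutions of each with both assays. Look for 90 to 110 percent efficiency and at least ten cycles of delay on the wrong template.
3. Test mixtures containing 1, 10, 50, 90 and 99 percent inclusion, and confirm that you recover those proportions.
4. Run brain cDNA with no-RT and water controls, check the melt curves and sequence the products.

If either assay cross-reacts, raise the annealing temperature or move the primer a base or two. Calculate inclusion from standard-curve copy numbers as included divided by included plus skipped.

As a cross-check, amplify about 100 bp with primers in the flanking exons and resolve the two bands on 10 percent polyacrylamide. For a few samples, that may be all you need.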